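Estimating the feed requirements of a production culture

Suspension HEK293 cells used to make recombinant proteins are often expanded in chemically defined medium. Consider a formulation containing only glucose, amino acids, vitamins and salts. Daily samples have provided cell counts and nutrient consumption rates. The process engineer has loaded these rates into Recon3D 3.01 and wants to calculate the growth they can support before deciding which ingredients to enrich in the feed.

The network needs repair first. With sinks and demands closed, no such feed supports growth, because biomass phospholipids require generic acyl groups that the model cannot synthesise. Its default triglyceride sink conceals this by supplying fat absent from the vessel. Keep that sink closed and add three cytosolic reactions:

stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Rtotal-CoA ↔ Rtotal2-CoA

Rtotal-CoA ↔ Rtotal3-CoA

The equal proportions are an assumption. Every donor must be producible, which excludes the linoleoyl isomer. Confirm growth, then verify that closing all uptake leaves no ATP or carbon production.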